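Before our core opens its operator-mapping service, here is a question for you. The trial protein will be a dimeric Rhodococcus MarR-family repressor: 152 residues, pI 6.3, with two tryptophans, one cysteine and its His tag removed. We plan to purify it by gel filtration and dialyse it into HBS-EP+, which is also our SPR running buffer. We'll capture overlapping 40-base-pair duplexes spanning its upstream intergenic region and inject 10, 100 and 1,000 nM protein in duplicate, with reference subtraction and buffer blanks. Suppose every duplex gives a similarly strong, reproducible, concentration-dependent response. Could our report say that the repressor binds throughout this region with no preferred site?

Dialysis into running buffer, reference subtraction and blanks make bulk refractive index effects an unlikely explanation. The tag is gone, gel filtration reduces aggregates, and a protein of pI 6.3 should not be strongly attracted to the dextran at pH 7.4. The responses therefore probably represent binding to DNA. Saturation could conceal a preference at 1,000 nM, but a response that still rises across the series makes this a less complete explanation.

The remaining issue is whether the injected protein is in the state that recognises an operator. In the cytoplasm its cysteine is kept reduced. HBS-EP+ contains no reductant, and purification and dialysis allow prolonged exposure to air. Several MarR-family repressors sense oxidation through a cysteine, and one per subunit is enough to form a disulfide between subunits. Such a change can abolish operator recognition while leaving general affinity for the DNA backbone. A disulfide within the dimer would also pass unnoticed through gel filtration. The buffer's EDTA would slow metal-catalysed oxidation, but would not reverse any that had already occurred. Whether this particular cysteine is regulatory is unknown.

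Every duplex is tested with the same preparation, so duplicates would faithfully reproduce that defect. Nor does the design include a DNA known to lack a site. Uniform binding is thus just what would be expected from a repressor that has lost its specificity, or from one whose operator lies elsewhere, and it cannot establish that the region has no preferred site.

The proposed statement carries a serious risk of reporting nonspecific binding as the repressor's biology. The mapping should be repeated with freshly reduced protein, keeping about 1 mM TCEP in both dialysis and running buffers, and with an unrelated duplex of matched length and GC content. Until then, the report should say only that no sequence preference was resolved under the conditions tested.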